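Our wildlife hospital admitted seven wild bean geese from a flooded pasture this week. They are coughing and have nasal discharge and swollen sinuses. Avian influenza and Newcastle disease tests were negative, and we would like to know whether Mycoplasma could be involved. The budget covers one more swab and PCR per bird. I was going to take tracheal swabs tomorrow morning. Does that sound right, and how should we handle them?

The coughing and swollen sinuses make this a respiratory disease investigation, so your tracheal swabs are appropriate. Airway sampling misleads when the aim is to find carriers among apparently healthy wild geese. Those birds commonly carry Mycoplasma in the cloaca, and that is the site to swab for a carriage survey. You are asking what is present in diseased airways, which a cloacal positive would not tell you.

Go ahead tomorrow, sampling before any antibiotics if the birds' welfare allows. With each goose stable and properly restrained, pass a fine sterile synthetic swab through the open glottis and gently sample the tracheal lining. Place it in PCR-compatible medium, keep it chilled, and freeze it that day at −20 °C or below unless it goes straight to the laboratory.

Request a genus-specific 16S rRNA PCR with an internal amplification control, and have positives identified by sequencing. Read the results alongside the clinical findings and keep other bacterial and fungal causes in mind, because Mycoplasma DNA alone does not prove the cause of illness.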